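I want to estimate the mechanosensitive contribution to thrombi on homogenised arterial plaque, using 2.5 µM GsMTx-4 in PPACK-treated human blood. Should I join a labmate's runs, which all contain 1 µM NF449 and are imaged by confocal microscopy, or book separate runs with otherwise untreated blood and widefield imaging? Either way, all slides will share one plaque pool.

Best answer: Plaque variability would be most people's concern, but your single pool deals with that.

Ask instead what else your blocker could be suppressing. Drugs can reach beyond their targets, and subtraction cannot separate the effects. In leaves, streptomycin blocks chloroplast protein synthesis but also slows a pigment-converting enzyme made elsewhere, possibly in response to stalled repair.

Your GsMTx-4 dose lowers calcium responses through the ATP-gated channel P2X1 by about 40%. P2X1 supports thrombus growth on collagen, so I'd suspect that untreated blood would give an inflated estimate on plaque too.

Join your labmate, because NF449 blocks P2X1. Confirm that it abolishes the calcium response to 10 µM α,β-methylene ATP in washed platelets with apyrase. Then compare NF449 plus GsMTx-4 against NF449 alone for each donor. A drug-free run alongside should reveal how much P2X1 matters on your surface.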